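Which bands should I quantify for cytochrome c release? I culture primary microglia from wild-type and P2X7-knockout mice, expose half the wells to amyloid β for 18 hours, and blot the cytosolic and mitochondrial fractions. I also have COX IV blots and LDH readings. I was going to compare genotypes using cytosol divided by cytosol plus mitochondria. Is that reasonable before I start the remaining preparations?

Compare each genotype's treated mitochondrial band with its own untreated control. Normalize cytochrome c to COX IV, after confirming that amyloid leaves COX IV unchanged, and call the result m. The percentage lost is 100 × (1 − m_treated/m_untreated). Subtract the knockout's loss from the wild type's, and give a confidence interval across independent preparations.

Your ratio assumes that released protein stays in the cell. Over 18 hours, some may leave in microvesicles, and P2X7 appears to promote its packaging. Wild-type release would then be undercounted most, which can hide the genotype effect or flip its sign.

This is not firmly established in primary cells, so collect vesicles from now on, even if LDH is at baseline. Spin the medium cold at 800 × g for 10 minutes, add those cells to your harvest, then spin the supernatant at 10,000 × g for about 30 minutes. Blot that pellet for cytochrome c itself, since equal vesicle protein can conceal unequal cargo, and for COX IV to detect stray mitochondria. If cytosolic and vesicular gains don't cover the mitochondrial loss, assay the remaining medium and describe the loss as net depletion.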